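Dear student,

Seeing no inner domains in a map of the human P2X7 receptor, you might call them naturally floppy. But they can vanish because the extraction recipe was developed for rodents. The human protein needs roughly double the sterol additive, possibly to firm up its detergent coat.

You might likewise judge stem-cell-derived lung cells poor copies of primary ones, when the fibroblasts supplied to both, for the primary cells' sake, are eroding their identity. Both samples get blamed for conditions chosen for another.

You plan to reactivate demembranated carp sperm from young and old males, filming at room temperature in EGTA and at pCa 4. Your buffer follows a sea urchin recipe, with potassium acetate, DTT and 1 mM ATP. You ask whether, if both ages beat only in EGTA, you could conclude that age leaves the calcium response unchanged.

You too are borrowing a setting, and any sample outside its working range will underperform. Your ATP, like the sterol dose or the fibroblasts, might suit only half the experiment, stilling both calcium groups and hiding any difference in their waveforms.

I can only suspect this in carp, as many species tolerate millimolar ATP. In zebrafish, however, higher ATP means faster beats but fewer moving sperm, and 150–200 µM can leave none moving at pCa 4. The reason is unknown. Before concluding anything, compare 50, 100, 150 and 200 µM with your 1 mM, in both solutions, adding 50 µM ADP to narrow the spread of frequencies. Then compare ages at the concentration that keeps the most cells beating steadily in calcium.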